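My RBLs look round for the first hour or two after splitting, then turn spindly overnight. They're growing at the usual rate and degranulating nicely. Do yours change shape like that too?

I don't culture cells myself, but that is normal behaviour for RBL-2H3 cells. They round up when detached, stay that way while they reattach, and then spread over several hours into spindly cells, often with two or more processes. With their usual growth rate and good degranulation, there is nothing to fix.

You'll also see some round cells in an established flask, because they round up to divide and have less room to spread as they get crowded. After antigen stimulation they change again, flattening and ruffling within minutes.

Carry on as you are, splitting before they become confluent and giving them the same overnight recovery before each assay. It's handy to photograph them now at your usual density, as a reference for a healthy culture. RBLs can lose responsiveness over prolonged passage, so if a lasting change in shape ever comes with falling release, thaw an early vial.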